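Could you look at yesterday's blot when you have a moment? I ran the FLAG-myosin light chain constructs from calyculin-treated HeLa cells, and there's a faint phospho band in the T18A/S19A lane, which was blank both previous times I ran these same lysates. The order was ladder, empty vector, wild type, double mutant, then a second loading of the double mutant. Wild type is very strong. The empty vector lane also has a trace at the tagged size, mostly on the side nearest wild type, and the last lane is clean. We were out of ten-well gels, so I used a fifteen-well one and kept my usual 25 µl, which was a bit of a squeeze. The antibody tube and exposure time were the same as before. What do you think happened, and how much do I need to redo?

It sounds like wild type spilled into both neighboring wells, since 25 µl is a lot for a fifteen-well gel. Empty vector has no tagged protein, its trace is nearest wild type, and the same mutant lysate is clean one lane further away.

You only need to rerun one gel with the existing lysates:

1. Use a ten-well gel, or load 10 to 12 µl per well on a fifteen-well one.
2. Flank wild type with lanes of 1x sample buffer, load it last with a gel-loading tip, and start the run promptly.
3. Probe as before, then check FLAG to confirm comparable loading of the mutant.

Your conclusion stands, and if either earlier blot is figure quality, you can skip the rerun.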